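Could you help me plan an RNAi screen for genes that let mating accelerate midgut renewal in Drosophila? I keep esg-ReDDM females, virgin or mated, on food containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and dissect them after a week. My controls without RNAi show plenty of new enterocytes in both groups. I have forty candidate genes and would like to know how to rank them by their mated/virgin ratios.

Ranking now could miss real hits, because your controls already lack a mating response. Virgin vials can grow microbial slime despite those preservatives, probably because no larvae churn the food. The resulting stress raises virgin renewal, and extra replicates cannot remove that bias.

First, inspect pilot virgin vials daily for glossy film. If it appears, try 3 g/L Nipagin for both groups, matching solvent, and transfer every one or two days. This dose rests on bench experience, so confirm clean surfaces and normal survival and laying. Start screening once virgins show little replacement and mated controls clearly exceed them.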